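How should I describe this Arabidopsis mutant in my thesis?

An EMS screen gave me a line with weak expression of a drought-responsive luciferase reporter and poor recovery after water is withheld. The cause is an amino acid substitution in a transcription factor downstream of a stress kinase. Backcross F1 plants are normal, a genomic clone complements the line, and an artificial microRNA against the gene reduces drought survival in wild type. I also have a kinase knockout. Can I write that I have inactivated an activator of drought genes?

Best answer: You can't yet. Some factors repress their targets until a signal converts them into activators. A version that cannot convert may be recessive and complementable, perhaps because normal protein outcompetes it. Plants lacking the factor also fail to induce their defenses, so survival looks similar for opposite defects.

1. Put the artificial microRNA into the mutant. This is the most informative experiment. Include wild type and empty-vector controls, confirm knockdown, and score luminescence and survival separately. If luminescence returns, the mutant product was suppressing it. Expect survival to improve only toward that of a knockout. No change means little unless depletion is verified.

2. Get two independent nulls, for example by CRISPR. If knockdown restored the reporter, you could also mutagenize your line, select bright plants and look for stop codons within the gene.

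3. With m as your allele, grow wild type, m/m, m/+, m/null, null/+ and null/null together. Simple inactivation cannot be more severe than absence. If m/m and m/null are both worse than null/null, the protein has a harmful activity, however healthy your F1 looks.

4. Assay several native targets by qPCR in nulls and wild type, both watered and droughted. Failed induction establishes a positive role. Normal levels in watered plants don't exclude repression, since resting kinase activity may already relieve it.

5. Cross a null to your kinase knockout. If the kinase mutant's basal expression is low and removing the factor restores it, the factor represses when unsignaled. With failed induction, that supports a switch. The double should resemble the factor's single null, and weaker suppression suggests other kinase outputs. Confirm that reintroducing the factor lowers expression again.

If your allele is nowhere worse than the null and good knockdown doesn't revert it, call it loss of function. The evidence for this trap comes from one worm gene, so its frequency in plants is unknown. Until you have checked, report a recessive missense allele and its phenotypes.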